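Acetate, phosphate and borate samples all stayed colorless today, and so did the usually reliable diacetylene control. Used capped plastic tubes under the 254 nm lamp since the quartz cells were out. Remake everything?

No, don't remake anything yet. The tubes are the likely culprit, since most plastic tubes and caps transmit 254 nm poorly, and your control failed too.

1. Put 50 to 100 µL of the same control in an open dish or on Parafilm and irradiate from above at your usual distance and time. If it turns blue, do the same with the three buffer samples, keeping depth and distance equal.
2. If it stays colorless, check that the lamp is on shortwave rather than 365 nm. A TLC plate with F254 indicator should glow green, though a weak bulb can still pass that test, so try another lamp too.
3. If it fails uncovered under a known good lamp, make a fresh control only, allowing its usual assembly time. If that works, suspect a shared stock or preparation step and remake the rest.

Your samples probably received very little UV and should still be usable. Keep them dark meanwhile, and don't count today's result against any of the buffers.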